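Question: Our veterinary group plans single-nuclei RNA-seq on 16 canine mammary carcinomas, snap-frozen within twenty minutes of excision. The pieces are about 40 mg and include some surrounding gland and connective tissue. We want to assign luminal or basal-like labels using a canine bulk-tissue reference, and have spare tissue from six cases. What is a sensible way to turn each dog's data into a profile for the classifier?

Best answer: People tend to fret about RNA decay in surgical material, but your quick freezing should keep that small.

Think instead about how the two methods weight the ingredients of a mixed sample. Bulk extraction weights each cell type by the RNA it holds, whereas a nuclear preparation reflects what is released and captured from that particular piece. Even with the same cell types present, the totals may differ, and a classifier can mistake different proportions for a different identity.

In your dogs, plentiful normal gland nuclei might make a basal-like tumor look luminal, while fibroblasts might move it toward whichever reference tumors have most stroma. Normal nuclei can displace human pheochromocytomas from their subtype, probably for this reason. Findings vary between labs, so for mammary tumors it is a suspicion to test.

I would build the main profile from neoplastic nuclei alone, despite the whole-tissue reference. Use inferred copy-number changes as well as markers, since epithelial markers also pick up normal gland. Sum their raw counts for each dog, and make a second sum from all nuclei. Quantile-normalize each set to the reference, correct platform offsets, and classify on the reference's own genes.

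Then bulk-sequence your six spare pieces and see which version agrees with its partner more reliably. This matters especially if any reference class rests mainly on stromal or immune genes, where filtering could hurt. If the pairs support it, report the neoplastic-only label wherever the two conflict.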